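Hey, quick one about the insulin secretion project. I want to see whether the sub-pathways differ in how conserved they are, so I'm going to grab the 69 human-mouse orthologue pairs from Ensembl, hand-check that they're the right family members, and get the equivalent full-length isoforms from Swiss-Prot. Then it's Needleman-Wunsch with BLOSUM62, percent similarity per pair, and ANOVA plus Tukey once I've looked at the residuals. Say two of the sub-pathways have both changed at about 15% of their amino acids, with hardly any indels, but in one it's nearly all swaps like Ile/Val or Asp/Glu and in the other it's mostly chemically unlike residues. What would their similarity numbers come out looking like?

The sub-pathway with conservative swaps will come out close to 100% similar, and the one with chemically unlike replacements will be around 85% or a little higher. Both will have about 85% identity.

That's because percent similarity, as a tool like EMBOSS Needle reports it, counts identical positions plus substitutions that score positively in the matrix, divided by alignment length. In BLOSUM62, Ile/Val scores +3 and Asp/Glu scores +2, so those positions count just as fully as identical ones. Unlike pairs generally score zero or below and don't count. As a rough illustration, if nine in ten changes are conservative in the first group and two in ten in the second, you'd get 98.5% and 88%. With so few indels and sequences this close, gaps and alignment ambiguity will hardly affect either figure.

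Does it matter that equal amounts of change give different scores? It would if you were treating similarity as a substitution rate, but for asking how conserved the proteins are, it's a real distinction: one group has kept its side-chain chemistry much better. A gap of roughly ten points should show up in Tukey's test, given a reasonable number of genes per group and modest scatter. Report the identity values from the same alignments alongside it, so readers can see that these two sub-pathways differ in the kind of substitution while having about the same proportion of changed sites.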